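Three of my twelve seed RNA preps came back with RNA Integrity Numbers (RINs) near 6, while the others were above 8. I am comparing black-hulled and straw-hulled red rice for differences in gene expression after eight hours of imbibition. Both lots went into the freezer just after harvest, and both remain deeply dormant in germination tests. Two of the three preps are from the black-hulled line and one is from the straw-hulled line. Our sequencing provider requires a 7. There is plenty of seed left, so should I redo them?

The usual first move is to extract the failed samples again, and that is the right move here.

It would be less useful if one lot had lost its dormancy through months of warm, dry storage. Such seeds can score about two RIN units below their dormant counterparts, even after imbibition and despite germinating perfectly well. The drop then runs consistently through that group's replicates, another extraction is unlikely to cure it, and you would negotiate a lower threshold.

Both of your lots were frozen after harvest and are still dormant. Neither has had warm storage, and neither is switching toward germination. Each also gives good RNA in most replicates, so the three low scores point to sample handling.

Imbibe replacement seeds for the same eight hours and freeze them promptly. Grind them under liquid nitrogen, get the powder into extraction buffer before it thaws, and avoid overloading the prep with starchy material. Measure RIN again, keep the provider's requirement of 7, and compare the two lines as you intended.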